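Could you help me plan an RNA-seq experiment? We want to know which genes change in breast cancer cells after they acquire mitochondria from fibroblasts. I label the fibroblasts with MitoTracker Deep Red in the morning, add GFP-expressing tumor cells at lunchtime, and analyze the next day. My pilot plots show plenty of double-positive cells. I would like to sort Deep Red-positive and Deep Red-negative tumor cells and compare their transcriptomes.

The usual routine is to label, rinse and mix within hours, but freshly labeled fibroblasts keep shedding dye into their neighbors. Your positive library could largely represent tumor cells that never acquired a mitochondrion. Fix this before paying for sequencing.

1. Move labeling to the day before mixing, using 100 nM dye for 20 minutes at 37°C.
2. Follow a PBS rinse with five medium washes.
3. Leave the fibroblasts attached in dye-free medium for 24 hours. This matters most, because loosely held dye needs time to escape.
4. Discard that medium, rinse, trypsinize, and wash the pellet twice before mixing.
5. Alongside every sort, expose tumor cells to filtered medium that rested donors conditioned for the full assay duration. Their positive fraction and median should match those obtained with unstained donors.

Run that check on the sorter first, since the timing has support only from microscopy in a few cell types. Verify that donors remain bright, too. Finally, look for discrete labeled organelles inside sorted cells, and confirm key findings using a genetically encoded mitochondrial label, because dye might also cross cell contacts.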